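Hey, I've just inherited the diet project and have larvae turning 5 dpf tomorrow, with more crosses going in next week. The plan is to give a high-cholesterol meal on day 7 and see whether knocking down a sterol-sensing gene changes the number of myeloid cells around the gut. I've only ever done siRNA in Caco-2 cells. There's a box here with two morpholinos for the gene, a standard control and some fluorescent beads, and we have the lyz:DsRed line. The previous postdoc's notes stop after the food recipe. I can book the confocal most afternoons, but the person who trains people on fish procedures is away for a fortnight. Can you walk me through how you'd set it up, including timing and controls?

You can use tomorrow's larvae by soaking them in morpholino. Mid-intestinal enterocytes take up enough by pinocytosis for partial knockdown, whereas oligo injected into eggs has largely faded by day 7. Today, ask your PI or facility manager to confirm approval for work beyond 5 dpf and find someone trained to handle the fish. Without both, wait for your trainer.

- At 6 dpf, start separate lyz:DsRed sibling groups in each morpholino or standard control at 20 µM in fish water (20 nmol per ml), plus an untreated group. Keep the oligo present until imaging.
- After 24 hours, feed about 20 per group the cholesterol or matched control food for 6 hours.
- Mix the beads, probably feeding tracers, into both diets to compare intake and transit and exclude non-eaters.
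- Rinse, return to oligo and image about 18 hours later, anaesthetised in tricaine and mounted in 1% low-melt agarose.
- Count cells blind in a fixed mid-intestinal region, with a tail count to catch body-wide changes. This line mainly labels neutrophils.

Use next week's crosses for a dose series and to reach three clutches, looking for agreement between both morpholinos. Check the tube labels first, because Vivo-Morpholinos need their own dosing.

Soaking isn't widely tested, so verify knockdown in dissected mid-intestines on imaging day, by RT-PCR for a splice blocker or protein for a translation blocker. Switch to F0 CRISPR if knockdown is weak or the gene acts in myeloid cells or the anterior gut, where you shouldn't expect uptake.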